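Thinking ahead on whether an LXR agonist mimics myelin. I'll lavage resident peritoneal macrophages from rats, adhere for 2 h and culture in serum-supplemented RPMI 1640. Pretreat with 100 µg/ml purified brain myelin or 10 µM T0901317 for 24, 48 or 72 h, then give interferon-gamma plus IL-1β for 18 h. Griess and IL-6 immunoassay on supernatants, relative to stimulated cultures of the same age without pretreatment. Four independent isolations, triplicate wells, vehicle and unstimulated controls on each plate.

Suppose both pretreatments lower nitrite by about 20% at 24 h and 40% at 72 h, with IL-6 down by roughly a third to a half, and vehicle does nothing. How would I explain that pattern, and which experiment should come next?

If this result eventually misled you despite clean controls, one place I would look is cell number, since supernatant assays can't distinguish fewer cells from quieter ones. Both treatments would have to remove about 40% of the macrophages by 72 hours, beyond any loss in your age-matched cultures. Macrophages generally tolerate these doses of myelin and T0901317, and similar killing by two such different materials is unlikely. A viable-cell count in the next run is easy to include, but death wouldn't be my explanation.

The more plausible mistake would be to treat matching outputs as proof of a shared pathway. Myelin also engages phagocytic receptors and supplies lipids that activate PPARs, while T0901317 at 10 µM can affect other nuclear receptors. Either could lower nitrite and IL-6 by this much independently of LXR, and your vehicle wells would look exactly the same. That limits the mechanistic claim without undermining the observed resemblance.

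I would read your pattern as real, progressive damping of the inflammatory response, with the agonist mimicking myelin on these two readouts. The natural working explanation is that digested myelin supplies cholesterol and related sterols that activate LXR, which restrains iNOS and IL-6 induction. The agonist needs no digestion, so its equally slow course suggests that downstream changes, such as altered membrane lipids, help set the pace.

Your next experiment should test whether myelin still works without LXR. Knock down LXRα and LXRβ in the rat cells, or use knockout mouse macrophages with matched wild types, and repeat the 72-hour pretreatment with T0901317 as the positive control. Measure Abca1 and Abcg1 transcripts to confirm that myelin activates the pathway and that your intervention disables it. Loss of suppression would show LXR dependence, whereas persistent suppression despite lost target-gene induction would indicate another route. Judge nitrite and IL-6 separately, because they needn't share that dependence.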